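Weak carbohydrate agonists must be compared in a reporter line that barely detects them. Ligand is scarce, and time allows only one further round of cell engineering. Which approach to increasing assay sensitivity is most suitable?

The best use of the engineering round is usually to raise expression of the receptor together with its limiting signalling partner, such as FcRγ for dectin-2 or Mincle. Deliver both on one vector, then sort for low background and strong induction by a submaximal dose of a plentiful agonist, which spares the scarce ligands.

Check that low doses separate better than in the original line, because extra FcRγ can lower EC50 yet add noise. With dectin-2 it can also raise the baseline, probably through recognition of the culture's own glycans. To test this, culture for 48 hours in 25 mM mannose versus galactose and look for a drop with mannose only. Wash before adding agonists.

Presentation can add sensitivity without further engineering. Immobilising the carbohydrates at matched densities on beads or in 384-well plates promotes receptor clustering and uses little material. Include a reference agonist and receptor-negative cells, and compare below saturation, because amplification can hide differences in efficacy.

If receptor and adaptor are already abundant and even strong agonists give a dim signal, spend the round on a NanoLuc reporter instead, since detection is then the likelier limit.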